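The pores of a nanopore sequencer can die soon after receiving DNA from a blood culture. I read that this can follow an extra step to remove human cells, probably because contaminants carry over. The extract contains usable amounts of DNA, yet it disables the device reading it.

My other reading concerned vaccine potency. The preservative thimerosal follows the sample onto an antibody assay plate and lowers the signal, possibly by damaging the reagents. In that format, less signal implies more antigen. In both cases, something arriving with the target apparently upsets the detector.

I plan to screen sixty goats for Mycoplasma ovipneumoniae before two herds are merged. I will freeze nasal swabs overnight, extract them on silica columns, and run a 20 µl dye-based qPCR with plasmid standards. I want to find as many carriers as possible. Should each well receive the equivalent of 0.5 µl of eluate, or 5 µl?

I would be feeding a sensitive reaction a mixture that its standards never meet. Whatever interferes will increase with the volume added. My detector is the polymerase reaction, and its unwanted company is whatever survives from mucus and host cells. Unlike the vaccine error, mine would run low, clearing infected goats.

In sheep, column-extracted nasal swabs can be so inhibitory that a 1:10 dilution finds several times more positives. For goats that is only a suspicion, so I favour the smaller input but will run both, using 5 µl of diluted and of neat eluate. A gap clearly under 3.3 cycles, or a positive only after dilution, would confirm it. Since even diluted nasal extracts can miss most carrier sheep, I will also ask for nasopharyngeal swabs.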